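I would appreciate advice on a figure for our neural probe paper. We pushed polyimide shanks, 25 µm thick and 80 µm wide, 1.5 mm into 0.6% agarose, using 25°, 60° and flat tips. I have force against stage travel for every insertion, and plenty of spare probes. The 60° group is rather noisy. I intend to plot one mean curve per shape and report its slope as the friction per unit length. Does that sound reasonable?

Hold off on calling it friction until you have seen the cracks. Your 25° tips probably cut straight at nearly constant force. Flat ends tend to form cones and compress the gel, which can make the slope tens of times steeper or more. At 60°, either can happen, so that mean may blend two behaviors.

For each insertion, divide the slope after puncture by the slope before it. A ratio under roughly 0.3 suggests a straight crack, while a larger one could reflect cones or drag.

Next, film your spares entering gel with DiI at 2 mg/mL in ethanol, allowing seconds for cracks to stain. Look for branching and for a tip that lags well behind the stage. Record the pull-out too, since substantial force there points to friction or adhesion. Friction can account for most of the load, even on a sharp probe.

Plot the modes separately, flag any that switch, and report how often each occurs. Experience differs among labs, so confirm these angle boundaries with your own images.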